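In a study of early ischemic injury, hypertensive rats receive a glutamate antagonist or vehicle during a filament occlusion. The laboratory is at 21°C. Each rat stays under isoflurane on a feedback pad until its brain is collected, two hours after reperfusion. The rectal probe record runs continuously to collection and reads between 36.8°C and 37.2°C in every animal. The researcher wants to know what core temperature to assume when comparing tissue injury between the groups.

Most people would take 37°C from the probe record and compare the groups directly, and here that is correct.

The reason follows from how the readings arise. The rate of change of stored heat equals metabolic production plus pad input minus loss to the room. Isoflurane reduces production and increases loss through dilated skin vessels. The controller raises its input until the terms balance, so core temperature holds steady.

Trouble arises when that input is removed while thermoregulation is still impaired. A rat waking in an unwarmed cage at 21°C can then lose 2–3°C within about an hour, even after vehicle alone.

These rats remain on the pad until tissue collection, so the input is never removed. The continuous record also covers the whole period in which injury develops, leaving no unobserved interval for a dip.

Use 37°C for both groups, report the recorded range, and compare injury as planned. There is no recovery curve to predict and no need for cage warming or additional loggers.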